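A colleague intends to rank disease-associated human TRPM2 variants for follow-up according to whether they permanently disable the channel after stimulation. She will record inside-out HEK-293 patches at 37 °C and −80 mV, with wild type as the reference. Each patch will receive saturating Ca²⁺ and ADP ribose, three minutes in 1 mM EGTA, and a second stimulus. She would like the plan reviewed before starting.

Add a ligand-free, Mg²⁺-free 10 mM CDTA wash before labeling any variant permanently disabled. Wild type itself stays inactivated in EGTA, so that wash alone could give the same blank result for quite different channels. CDTA can restore part of the wild-type current, most likely by releasing tightly bound Ca²⁺. Support for this recovery is limited and has no numbers attached, and the variants may behave differently.

She should start with wild type, giving separate inactivated patches three minutes in EGTA, plain CDTA, or 10 mM CDTA loaded to about 1 nM free Ca²⁺. All three washes should lack Mg²⁺ and ADP ribose. One brief test pulse per patch will limit renewed inactivation. Inactivation rates should come from first responses, because recovered channels apparently shut down much faster.

If Mg²⁺-free EGTA works, she can drop CDTA. If loaded CDTA works and EGTA fails, she should suspect another action, such as Zn²⁺ removal. If only plain CDTA works, she should keep it. She should rank recovery only once she has a wash that revives wild type.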